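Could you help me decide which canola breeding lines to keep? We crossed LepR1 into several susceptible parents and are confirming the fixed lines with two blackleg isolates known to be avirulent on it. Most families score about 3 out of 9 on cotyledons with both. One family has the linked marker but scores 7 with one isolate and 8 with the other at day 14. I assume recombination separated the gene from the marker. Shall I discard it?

Scores like yours arise either when the gene is missing or when the surrounding genome expresses it weakly. Weak backgrounds can give 7 or 8 with avirulent isolates, so keep the family and record its status as unresolved.

Grow it beside its susceptible parent, verified homozygous Topas-LepR1 and plain Topas. Use your two isolates, several more avirulent ones and a virulent control. Breadth matters most, since a weak line may stop one avirulent isolate and succumb to another. Score about 32 lesions across eight seedlings on days 10 and 14, repeating if the susceptible parents fail to pass about 8.

Topas-LepR1 should hold the avirulent isolates to roughly 2–5, confirming that they are still recognized. If your family restricts some of them while its parent does not, suspect weakly expressed resistance. Mixed lesions or late collapse point the same way. Uniform susceptibility still cannot prove loss. Few backgrounds have been characterized, so settle remaining doubt by backcrossing the marked segment into Topas and testing homozygous progeny.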